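Processing tends to remove whatever is least firmly held, and the loss is easily mistaken for natural absence.

In rice leaves, brief fixation followed by days in a clearing solution gives transparent tissue, but some fluorescent proteins fade while others stay bright. Poor entry of fixative is possibly responsible. One marker's survival can't be used to predict another's.

In cell fractionation, the gene regulator YAP1 comes away from chromatin during lysis and washing, so a blot understates how much was bound. Histones stay put and give no warning. In both cases, the durable component makes the whole preparation seem trustworthy.

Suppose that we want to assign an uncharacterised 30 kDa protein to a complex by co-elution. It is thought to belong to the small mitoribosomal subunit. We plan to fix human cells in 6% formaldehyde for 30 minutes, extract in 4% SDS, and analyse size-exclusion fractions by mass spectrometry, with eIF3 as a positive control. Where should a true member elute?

Membership will show only if an attachment withstands extraction, and unsecured attachments break. SDS acts here as the clearing bath or wash does, and eIF3 is the durable component. A real member could emerge alone and be wrongly rejected.

Indeed, expect late elution, around 30 kDa. Although crosslinking protects YAP1, this fixation fails to hold the small mitoribosomal subunit together, probably because it makes too few links. The evidence is limited, but treat other mitochondrial matrix complexes as at risk too.

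1. Use established small subunit proteins as the crosslinking control for this compartment.
2. Calibrate the column in 0.2% SDS, and divide each apparent mass by the monomer mass.
3. Infer no interactions from ratios of about two or less, however well the profiles match.
4. If the established members run as monomers, test the candidate's co-elution in a native extract.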